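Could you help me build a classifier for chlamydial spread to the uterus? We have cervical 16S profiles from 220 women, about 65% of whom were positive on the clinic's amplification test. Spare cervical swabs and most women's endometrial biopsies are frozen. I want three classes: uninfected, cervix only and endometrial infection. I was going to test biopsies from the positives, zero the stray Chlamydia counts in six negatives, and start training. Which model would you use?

Resolve those six before choosing a model, because most may be infected, possibly in the endometrium. At your prevalence, a 95% sensitive test leaves roughly one negative in twelve infected. Its excellent detection limit cannot compensate for a swab that missed the organisms.

Keep the counts. Run replicate chlamydial qPCR on fresh extractions of their spare swabs and biopsies. Supporting evidence is limited, so check background using blanks and women negative by both methods. Relabel confirmed cases, assign endometrial status separately, and omit unresolved women from analyses of spread. Then train, repeating with the original labels for comparison.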